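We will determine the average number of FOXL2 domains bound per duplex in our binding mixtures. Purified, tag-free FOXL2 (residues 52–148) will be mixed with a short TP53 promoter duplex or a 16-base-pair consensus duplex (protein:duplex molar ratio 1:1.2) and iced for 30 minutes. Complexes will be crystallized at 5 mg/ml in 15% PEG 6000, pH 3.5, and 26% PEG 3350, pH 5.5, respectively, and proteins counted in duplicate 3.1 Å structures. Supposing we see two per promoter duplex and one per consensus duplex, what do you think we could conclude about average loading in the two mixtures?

The tempting inference is that the promoter mixture carries twice as much FOXL2 per duplex as the consensus mixture. The input ratio rules out an average of two, however. With one protein for every 1.2 duplexes, the average cannot exceed 1/1.2, or about 0.83, in either mixture. If every promoter complex contained two proteins, at most about 42% of the duplexes would be occupied and the rest would be free. Single occupancy of the consensus duplex would use up to 83% of that DNA, giving the same average.

Crystallization selects whichever species packs well, even a minor one, and can pull the equilibrium towards it. The two crystals also grow under different conditions, and pH 3.5 in particular could favour contacts absent from the original mixture. A 3.1 Å map is adequate for counting domains, but duplicate structures only repeat the same selection.

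To measure loading, run both mixtures in the same buffer by native gel shift or analytical ultracentrifugation, quantifying free, singly bound and doubly bound DNA. A protein titration would also test whether the second domain binds cooperatively.

The structures would show that the promoter duplex can accommodate two domains under its crystallization conditions, but they would not establish any difference in average loading. At these high concentrations, where nearly all the protein should be bound, both mixtures probably average about 0.8 domains per duplex.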